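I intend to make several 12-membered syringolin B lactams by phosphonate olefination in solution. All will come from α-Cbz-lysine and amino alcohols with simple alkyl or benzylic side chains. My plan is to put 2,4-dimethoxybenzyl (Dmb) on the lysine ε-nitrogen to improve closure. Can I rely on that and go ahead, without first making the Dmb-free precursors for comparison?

Yes. For this ring, with Cbz protection and in solution, the benefit is established across several alkyl and benzylic side chains. Expect roughly 80–90% at closure, where leaving Dmb out would give 20–60%. You do not need the comparison compounds.

Do keep to the nitrogen you have chosen. The amide next to the aldehyde is no substitute, since Dmb there leaves at least one precursor, derived from phenylalaninol, sitting as unreacted aldehyde. This order of operations fixes the position.

1. Treat α-Cbz-lysine with 2,4-dimethoxybenzaldehyde (1.2–1.3 equivalents), acetic acid (1.1 equivalents) and NaBH₃CN in methanol at 40 °C overnight. The amount of reductant is yours to set. This step comes first because it needs the free ε-amine.
2. Acylate the resulting secondary amine in aqueous dioxane with diethylphosphonoacetyl imidazolide (2 equivalents) and Na₂CO₃ (1 equivalent).
3. Divide the acid among your amino alcohols, using 1.2 equivalents of each. Couple in dichloromethane with PyAOP (1.2 equivalents) and diisopropylethylamine (2.4 equivalents).
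4. Oxidize each product for 90 minutes with Dess-Martin periodinane (1.2 equivalents) in dichloromethane. Wash with thiosulfate/bicarbonate and dry.
5. Feed the crude aldehyde over 2 hours into Zn(OTf)₂ (2.2 equivalents), TMEDA (1.2 equivalents) and triethylamine (4 equivalents) in THF, finishing near 5 mM. Stir at room temperature overnight.
6. Cleave Dmb and Cbz in one operation with 9:1 TFA/thioanisole for 4 hours at 50 °C. Any acid-sensitive side chains go on after this.

These conditions work, although better ones may exist. A comparison would be worth your time if you later met poor closure with a different ring or a different ring-forming reaction. For the series you describe, make one batch of the ε-Dmb acid and carry all the analogs forward from it.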